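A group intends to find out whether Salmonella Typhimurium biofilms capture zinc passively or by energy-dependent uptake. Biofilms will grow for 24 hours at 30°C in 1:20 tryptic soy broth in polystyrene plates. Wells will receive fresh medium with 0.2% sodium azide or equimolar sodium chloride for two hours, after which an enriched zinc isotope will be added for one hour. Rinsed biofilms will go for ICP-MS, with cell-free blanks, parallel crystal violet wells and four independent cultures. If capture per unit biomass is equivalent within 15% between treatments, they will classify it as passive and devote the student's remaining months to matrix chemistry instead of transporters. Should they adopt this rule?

The enriched zinc can remain dissolved, precipitate, stick to polystyrene, bind to matrix and cell surfaces, or enter the cytoplasm. Rinsing removes the dissolved portion, cell-free blanks estimate precipitation and binding to plastic, and the isotope distinguishes new zinc from old. Crystal violet should reveal substantial detachment, while sodium chloride matches the added salt. What remains for ICP-MS is external and internal zinc together, so the distinction rests entirely on azide closing the route inward.

That route may well stay open. Azide inhibits respiration, but Salmonella can also make ATP by fermentation. Standard tryptic soy broth diluted twentyfold contains about 0.7 mM glucose, and the fresh medium resupplies it just as the inhibitor arrives. A thin biofilm need not exhaust that sugar within three hours. The high-affinity importer ZnuABC runs directly on ATP, so it could keep carrying zinc inward even while respiration and growth are suppressed.

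Capture could therefore agree within 15% either because binding is passive or because both treatments still power transport. Four independent cultures would reproduce that ambiguity without resolving it, and the student's remaining months would depend on an inhibition that was never demonstrated.

The missing fact is cheap to obtain. Parallel biofilms can be assayed for cellular ATP at the start and end of the labeling hour, under the exact conditions proposed. If azide holds ATP at a small fraction of the control level, equivalent capture would reasonably indicate that most zinc is bound passively, although a small transported pool could lie beneath it. If substantial ATP remains, equivalence says little, and the comparison should move to glucose-free medium, setting starved, inhibited biofilms with confirmed depletion against ones given an energy source.

The group should not adopt the rule as written. It should measure ATP first, and redirect the student to matrix chemistry only if capture persists in biofilms shown to be depleted of energy.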